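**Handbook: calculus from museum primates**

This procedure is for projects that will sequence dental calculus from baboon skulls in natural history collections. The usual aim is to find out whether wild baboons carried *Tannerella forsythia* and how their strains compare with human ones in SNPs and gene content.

Mapping to *T. forsythia* alone is customary, but it also collects relatives' reads. This has caused misidentification in a few howler monkey samples.

1. Assemble and cluster with genus-wide references at 95% average nucleotide identity, checking against a phylogeny, to identify species.
2. Remap every sample with *Candidatus* Tannerella abscondita and *T. serpentiformis*-group genomes competing, because assembly can miss species.
3. Compare read destinations and non-damage mismatches, since movement with fewer mismatches indicates a relative.

Keep the original reference where nearly all reads stay and match closely. Otherwise, separate the species before comparing hosts.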